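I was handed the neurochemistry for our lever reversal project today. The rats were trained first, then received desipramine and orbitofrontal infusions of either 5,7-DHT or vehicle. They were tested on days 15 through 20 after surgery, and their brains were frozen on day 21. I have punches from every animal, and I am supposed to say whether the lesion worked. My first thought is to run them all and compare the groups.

Tissue serotonin after a local lesion depends on time since surgery, because the raphe cell bodies largely survive and axons probably regrow. By about three months, orbitofrontal levels can be normal again, and verification would then need a separate cohort collected earlier. My punches date from day 21, one day after testing, so they represent the period I care about. I can go ahead with the ordinary comparison. I will test raw serotonin concentrations against shams, expecting a loss of roughly four fifths, and check that noradrenaline and dopamine were spared.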